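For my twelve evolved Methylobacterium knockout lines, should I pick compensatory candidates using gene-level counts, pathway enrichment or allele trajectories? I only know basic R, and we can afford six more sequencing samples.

I'd use gene-level counts, meaning the number of independent lines with a mutation in each gene, but compare them with evolved wild-type controls and group what remains by pathway. Repeated hits are strong evidence of selection, but even a gene hit in all twelve lines may reflect adaptation to the culture conditions. The analysis needs only basic R. Assuming you already have endpoint sequences, I'd proceed as follows.

1. Call mutations with breseq and combine the results with gdtools COMPARE. Include new junctions and coverage changes, since insertion sequences and large deletions are common in Methylobacterium.
2. Remove anything present in each line's ancestor. An identical variant in nearly every line probably predates the experiment.
3. Keep protein-changing and likely promoter mutations, using a frequency cutoff of about 10% for population samples. Consider any hypermutator lines separately.
4. Count each gene once per line. With one row per mutation, use `sort(table(unique(d[, c("line", "gene")])$gene), decreasing = TRUE)`.
5. Move genes also hit in the controls down the list, even if the exact mutations differ.
6. Group the rest, including single hits, by operon or function by hand, since compensation can scatter across a pathway. Shortlist genes or groups hit in three or more lines, then those hit twice, favouring changes that could counteract the defect and giving less weight to very long genes.

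I'd spend two samples on the knockout and wild-type ancestors, if they are unsequenced, and the rest on independent wild-type lines evolved under the same conditions for as long. A few controls can miss a general adaptation, so Sanger sequence any doubtful gene in more wild-type lines. Without such controls, start them if time allows. Meanwhile, compare against published Methylobacterium evolution experiments and sequence early freezer samples from the lines that recovered fastest, since large compensatory effects tend to sweep first.

Formal pathway enrichment has little power with short mutation lists. Trajectories are better for establishing mutation order, but six samples would cover only two lines at three time points.

Finally, reconstruct your best two or three alleles in both the knockout and wild-type backgrounds. A compensatory allele should help the knockout substantially more. Sanger sequencing of those sites in frozen intermediates will also give you rough trajectories cheaply.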